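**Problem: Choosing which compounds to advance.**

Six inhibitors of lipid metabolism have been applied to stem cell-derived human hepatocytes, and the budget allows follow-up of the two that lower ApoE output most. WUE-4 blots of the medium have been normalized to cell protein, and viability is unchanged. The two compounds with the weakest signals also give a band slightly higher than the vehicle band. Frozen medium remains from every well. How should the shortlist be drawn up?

The upward shift in the two leading lanes suggests added sialic acid. Sialylation both slows ApoE and weakens its detection by WUE-4, so a compound can top this ranking without lowering ApoE at all. Drawing a wider densitometry box cannot recover signal that was never produced.

**Remedy:** Rank the compounds after desialylation.

1. Thaw medium from all treatments and the vehicle, and take two equal portions of each.
2. Add broad-specificity neuraminidase to one and buffer to the other. Incubate for one hour at 37°C before adding SDS, which can inactivate the enzyme.
3. Blot partners together with an enzyme-only lane, keeping signals in the linear range. The slow bands should collapse, and extra enzyme should add no signal.
4. Order the compounds by digested treated signal divided by digested vehicle signal, each normalized to cell protein.

Drop any candidate whose effect disappears. Support for this bias is limited to one antibody in cultured liver cells, so let your own pairs decide, and confirm the finalists by mass spectrometry of unglycosylated ApoE peptides.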